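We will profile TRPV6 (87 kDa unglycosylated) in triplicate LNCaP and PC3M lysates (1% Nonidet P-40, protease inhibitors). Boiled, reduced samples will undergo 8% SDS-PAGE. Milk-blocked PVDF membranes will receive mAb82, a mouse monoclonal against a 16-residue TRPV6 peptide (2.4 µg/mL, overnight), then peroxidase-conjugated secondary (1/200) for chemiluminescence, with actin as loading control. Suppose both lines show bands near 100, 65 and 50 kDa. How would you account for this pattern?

An 87 kDa membrane protein carrying N-linked glycans could reasonably migrate near 100 kDa. Glycosylation cannot explain bands at 65 and 50 kDa, however. To be TRPV6, these would have to be fragments or shortened variants that retain the 16-residue target sequence.

Proteolysis is one possibility. Protease inhibitors should limit cleavage after lysis, although they would not prevent processing inside the cells. Two prominent fragments would require substantial cleavage at preferred sites, and nothing in the experiment independently supports that.

Binding to unrelated proteins requires fewer assumptions. A monoclonal antibody may recognize only a few residues of its peptide, and denaturation exposes similar stretches in many proteins. TRPV6 is generally scarce, so weak binding to a protein roughly a thousand times more abundant could match its signal. The 50 to 65 kDa region contains many such proteins, including tubulins, keratins and chaperones. The secondary at 1/200 is also roughly ten to fifty times more concentrated than is usual for chemiluminescence and could generate bands itself. Two human prostate lines share most abundant proteins, so agreement between them does not establish identity, and actin checks only loading.

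The most defensible account is that the 100 kDa band is a candidate for glycosylated TRPV6, while the 65 and 50 kDa bands are more likely cross-reacting proteins and should not be reported as TRPV6 fragments or isoforms. None can be firmly assigned from this blot. The deciding test is TRPV6 knockout or verified knockdown, in which authentic bands should disappear or weaken. A secondary-only blot and a more dilute secondary would identify that reagent's contribution, and PNGase F should shift glycosylated TRPV6 towards 87 kDa. Peptide competition would not settle the matter, because it also blocks cross-reactions at the same antibody binding site.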